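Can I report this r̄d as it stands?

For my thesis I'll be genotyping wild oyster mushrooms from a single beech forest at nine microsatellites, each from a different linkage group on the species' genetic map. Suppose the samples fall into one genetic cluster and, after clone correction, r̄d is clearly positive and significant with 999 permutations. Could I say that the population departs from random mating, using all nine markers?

Yes, that would be the right reading.

The thing to ask of any such result is whether the markers could be associated merely because of where they sit. Published fungal panels can include markers that have different names but cover the same stretch of DNA. Those are inherited together and probably exaggerate r̄d. When positions are unknown, you would look them up in an assembly and try retesting with one marker from each overlapping set.

You say, however, that your nine come from nine linkage groups. The genetic map has already shown them to be unlinked, which is what the permutation test assumes. Discarding some would only cost you power and perhaps blur distinct genotypes.

You have also addressed two other common sources of association. Clone correction deals with picking the same individual repeatedly, and a single cluster gives no sign that you are pooling lineages.

Cite the map, and give the sample size before and after clone correction along with r̄d and its P value. Then conclude, from all nine markers, that the population departs from random mating.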